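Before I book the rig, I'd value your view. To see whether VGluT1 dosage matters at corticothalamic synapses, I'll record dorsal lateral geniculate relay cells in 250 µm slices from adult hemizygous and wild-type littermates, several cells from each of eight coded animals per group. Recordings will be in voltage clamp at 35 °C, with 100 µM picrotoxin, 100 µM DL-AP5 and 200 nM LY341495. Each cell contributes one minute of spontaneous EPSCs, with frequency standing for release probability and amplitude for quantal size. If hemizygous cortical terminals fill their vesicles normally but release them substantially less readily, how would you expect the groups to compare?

The events you count will start mainly at two kinds of terminal: cortical ones using VGluT1 and retinal ones using VGluT2. Your electrode pools them, so unchanged retinal events will dilute a cortical deficit. To hide a substantial one, they would have to supply most of the events. Retinal terminals release readily and have multiple release sites, but cortical synapses outnumber them several-fold, so a sizeable cortical share is likely. As a rough illustration, halving cortical release lowers total frequency by 35% if that share is 70%, and by 20% if it is 40%.

At the release step, the cortical axons are cut off from their cell bodies, so your events will be mostly miniatures even without TTX. Their rate reflects synapse number as well as readiness to fuse, and would miss a defect confined to spike-triggered release. A general reluctance to release, as you propose, should show up.

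Once released, a normally filled vesicle gives a normal AMPA current, with your blockers removing GABA-A, NMDA and much metabotropic influence. Cortical currents arise on distal dendrites, so filtering will leave some below your detection threshold. With filling unchanged, however, both genotypes lose about the same fraction.

I'd expect lower spontaneous EPSC frequency in the hemizygotes, with essentially unchanged amplitude. The percentage drop will understate the cortical deficit, and a slight rise in mean amplitude could simply reflect a larger retinal share. I'd book the rig, adding corticothalamic paired pulses if you want to distinguish lower release probability from fewer synapses.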